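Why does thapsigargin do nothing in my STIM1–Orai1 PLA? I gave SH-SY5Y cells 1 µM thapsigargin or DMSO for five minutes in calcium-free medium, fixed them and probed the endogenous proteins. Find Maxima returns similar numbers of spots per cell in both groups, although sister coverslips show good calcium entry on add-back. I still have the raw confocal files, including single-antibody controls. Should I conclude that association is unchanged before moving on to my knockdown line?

**Best answer:** Not yet. Store depletion can enlarge spots without adding any, and Find Maxima discards size. Some labs see counts rise and others do not, for untested reasons, so find out what your cells do.

Reopen the unsaturated images, draw cell outlines independently of the PLA signal and subtract background. Take a single threshold per experiment from the single-antibody controls, confirming that DMSO spots survive it. Run Fiji's Analyze Particles with a minimum size for noise. Leave out watershed, circularity filtering and any tight upper size limit, since these split or reject big spots.

For each cell, save count, total area and integrated intensity. Mean spot area is total positive area divided by count, and is undefined if there are no spots.

Most importantly, see which measure separates thapsigargin from DMSO most reproducibly across independent control experiments, and commit to it before examining the knockdown. Amplify compared samples together for equal times. If area wins, check that it agrees with intensity, tolerates small threshold shifts and tracks calcium entry.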